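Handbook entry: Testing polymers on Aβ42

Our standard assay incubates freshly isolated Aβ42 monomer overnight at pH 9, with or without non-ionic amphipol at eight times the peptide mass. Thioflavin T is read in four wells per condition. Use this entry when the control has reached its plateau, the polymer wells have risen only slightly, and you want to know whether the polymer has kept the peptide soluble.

1. Record only "reduced fluorescence" for now. Monomer can form abundant fibrils in amphipol with little signal, possibly because polymer covers the dye's binding sites. Every replicate would share that error.

2. Examine both conditions at the same time point by negative-stain electron microscopy, because this reveals fibrils regardless of dye access. Dilute to about 15 μM, adsorb for one minute on glow-discharged carbon grids, and stain with 0.75% uranyl formate.

3. Prepare a polymer-only grid too, since empty amphipol particles can pass for oligomers.

4. Compare several fields, as deposition is uneven. Plentiful fibrils mean the dye under-reported. Their absence supports suppression, but identify the soluble species by size exclusion chromatography and NMR or limited proteolysis.

5. If you need a number, pellet the aggregates and calculate 1 − (supernatant concentration / total concentration), because grids are only qualitative.

6. If you want stable oligomers, form them in dodecyl phosphocholine, add amphipol, and then remove the detergent with adsorbent beads. This order can keep the peptide fibril-free, although fluorescence hardly distinguishes the two outcomes.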